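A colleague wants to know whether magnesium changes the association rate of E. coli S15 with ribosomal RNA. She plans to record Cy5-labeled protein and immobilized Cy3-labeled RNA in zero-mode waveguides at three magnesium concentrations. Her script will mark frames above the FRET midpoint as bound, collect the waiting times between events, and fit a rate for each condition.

Check the calls before fitting. In some waveguide traces the acceptor wanders without a donor drop, creating false events that shorten waiting times and inflate association rates. For those traces, exclude donor blinks and bleaching, then apply one threshold per trace to A × (D − D0)², where A and D are acceptor and donor intensities and D0 is the donor without FRET. This works for S15, though it isn't shown to be more accurate than adjusting cutoffs manually. Whichever route she takes, she should keep only events bounded by opposing steps in the two channels.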